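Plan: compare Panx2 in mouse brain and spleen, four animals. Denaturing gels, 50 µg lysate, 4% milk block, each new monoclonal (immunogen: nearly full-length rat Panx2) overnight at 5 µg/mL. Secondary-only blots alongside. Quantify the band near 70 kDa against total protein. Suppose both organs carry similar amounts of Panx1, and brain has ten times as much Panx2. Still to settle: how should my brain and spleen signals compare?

My first thought is about the immunogen. Nearly full-length Panx2 includes regions related to Panx1, so some of the new monoclonals could recognise both. If I were measuring total staining, an equal Panx1 contribution in the two organs would compress the difference. For example, a contribution equal to spleen's Panx2 signal would turn 10:1 into 11:2.

But I am measuring one band on a denaturing gel. Panx1, including its glycosylated forms, runs at roughly 40 to 50 kDa, well clear of Panx2 near 70 kDa. Even a surviving dimer should run higher, at around 90 kDa. To distort my ratio, Panx1 would have to both bind the antibody and appear in quantity at the wrong size, which seems unlikely. A cross-reactive clone would simply show an extra, lower band of similar strength in both organs.

I also wonder about endogenous immunoglobulin, since spleen is rich in it and the secondary may be anti-mouse. IgG heavy chain runs near 50 kDa, outside my measurement. IgM heavy chain runs near 75 kDa and could matter if the secondary recognises it strongly enough to rival the weak spleen band. The secondary-only blots test exactly that, so at matched exposure it would not pass unnoticed as Panx2.

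The rat immunogen doesn't trouble me, because rat and mouse Panx2 are very similar, and any loss of affinity would apply to both organs alike.

I therefore expect the band near 70 kDa, normalised to total protein, to be about ten times stronger in brain than in spleen for each clone that works on blots. The similar Panx1 levels should not pull that ratio towards one. I would use an exposure that keeps brain unsaturated, and if a weak clone leaves spleen below detection, I would report its ratio as a lower bound.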